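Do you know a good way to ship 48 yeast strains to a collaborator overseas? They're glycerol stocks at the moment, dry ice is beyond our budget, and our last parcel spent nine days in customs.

Send them dried on sterile filter paper at ambient temperature. Yeast generally survives for weeks this way, and all 48 will fit in a padded envelope.

1. Patch the stocks onto YPD, or selective medium for plasmid strains, and grow for two days.
2. Autoclave 1 cm squares of Whatman paper in individual foil packets.
3. Suspend a generous loopful of cells in about 50 microlitres of YPD or sterile 10% skimmed milk, and spot 10 to 20 microlitres per square.
4. Dry completely in a sterile hood, close and label the packets, and seal them in a bag with silica gel.
5. Have your collaborator lay each square on the appropriate plate, wet it with a drop of medium, and incubate at 30 degrees for two to four days (about 23 for temperature-sensitive strains). They should then streak, check markers and freeze.

For sickly strains, add agar stabs in 2 ml screw-cap tubes, which avoid drying stress and also last for weeks.

Ask your collaborator to check import permits before you send anything, especially for genetically modified strains. Enclose a strain list and a signed letter giving the species and stating, if accurate, that it is non-pathogenic and for research only. Make a duplicate set at the same time, so a lost parcel only costs you postage.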